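Separating mouse pups from their mothers and weaning them early is meant to model early-life stress. Yet I read that low weight and raised stress hormone appear on recovery gel and largely vanish on moistened chow, possibly because gel is poor in protein and vitamins. An overlooked diet can shape a result attributed to something else.

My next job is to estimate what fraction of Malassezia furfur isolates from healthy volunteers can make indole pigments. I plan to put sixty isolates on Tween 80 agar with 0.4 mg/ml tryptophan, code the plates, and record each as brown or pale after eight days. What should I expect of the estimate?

I too would be assuming that a simplified food is sufficient, when any gap in it could limit performance. My agar corresponds to the gel, and pale colonies to undersized pups. Capable strains can look weak on it, so my fraction is liable to be low, by an unknown amount. I'd be reporting non-producers that aren't.

These yeasts' pigmentation responds to carbon and inorganic sulfur as well as nitrogen, and the agar's lack of added sulfur may be the trouble. I'll survey on peptone-free mDixon instead, with tryptophan-free controls. Pale isolates get ten days on glucose, salts and lipid medium with 0.5 g/l MgSO4, and browning on either base counts as positive.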